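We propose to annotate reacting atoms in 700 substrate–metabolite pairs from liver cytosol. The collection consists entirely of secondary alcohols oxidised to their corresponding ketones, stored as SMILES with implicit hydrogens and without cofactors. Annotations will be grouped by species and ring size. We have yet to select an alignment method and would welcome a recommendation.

Review. Leaving out co-reactants can cause trouble, because a program that finds unexplained atoms in a product may draw them from the wrong place. In collections containing hydroxylations and conjugations, this probably accounts for RXNMapper giving fewer exact labels than either maximum common substructure alignment or LocalMapper.

For that to happen, the product must gain an atom that the mapper has to place. Turning an alcohol into its ketone only removes hydrogens. Every heavy atom, including the ketone oxygen, is already in the substrate, so there is no added group to fill wrongly.

An ordinary mapping workflow will do. Use whichever established mapper the group already runs, RXNMapper included, and read off the carbon and oxygen whose bond order changes. The annotation can proceed on that basis.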